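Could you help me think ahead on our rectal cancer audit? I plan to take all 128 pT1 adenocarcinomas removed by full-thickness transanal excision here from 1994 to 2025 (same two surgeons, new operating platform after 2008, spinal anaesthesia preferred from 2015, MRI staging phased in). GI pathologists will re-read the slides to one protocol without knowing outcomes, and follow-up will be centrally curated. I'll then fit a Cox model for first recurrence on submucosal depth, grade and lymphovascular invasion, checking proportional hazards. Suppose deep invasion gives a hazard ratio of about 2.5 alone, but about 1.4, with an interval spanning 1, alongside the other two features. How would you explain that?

Let's start with what each number compares. The 2.5 compares deep tumours with shallow ones, including everything that travels with depth. Deep tumours are more often poorly differentiated and more often show lymphovascular invasion. The 1.4 compares deep and shallow tumours that match on those two features, so we expect it to be smaller if they carry some of the risk.

Now we should ask whether the groups also differ in era. Before MRI, we may have excised more deep tumours and missed more involved nodes, which could inflate the depth association. But both models use the same patients, so era would explain the drop only if grade and lymphovascular invasion were acting as strong proxies for a period with much worse outcomes. With the same surgeons, full-thickness excision throughout and one re-reading protocol, that seems unlikely to dominate, and the anaesthetic is a remote candidate. We can check by adding year of surgery.

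Then we count events. At a rough recurrence rate of 10 to 20%, we have only 13 to 26, shared among three correlated predictors. With about 20, an interval around 1.4 might run from roughly 0.5 to 4. That matters for the wording, because it includes both no effect and a substantial one.

So the likeliest explanation is overlapping prognostic information. Depth marks higher risk on its own, but much of that association is shared with grade and lymphovascular invasion, and our cohort is too small to establish what remains. We would show both estimates with their intervals, cross-tabulate the three features, and write: "Deep invasion was associated with recurrence, but the association weakened after adjustment for grade and lymphovascular invasion; an independent contribution was neither demonstrated nor excluded."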